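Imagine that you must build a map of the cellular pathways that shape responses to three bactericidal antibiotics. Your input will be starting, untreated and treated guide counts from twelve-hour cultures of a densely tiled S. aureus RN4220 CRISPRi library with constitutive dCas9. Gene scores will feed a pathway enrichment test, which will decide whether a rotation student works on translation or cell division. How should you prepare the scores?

**1. Why could standard scores send the student to the wrong project?**

Many strong coding-strand guides against ribosomal genes vanish with or without drug, whereas those for many division genes remain countable. Translation can thus look irrelevant because it went unmeasured. Its mild template-strand guides persist, and many raise relative fitness under several bactericidal drugs.

**2. What should enter the enrichment test?**

Calculate normalized log2(treated/untreated) against an intergenic null, since template-strand controls could bias the baseline. Use coding-strand guides by default. For essential genes where these are below 10 reads in both arms, analyze template-strand scores as a separate, labeled set of partial knockdowns. Treat flat ones as undetermined. Run each antibiotic separately, because the same knockdown can shift in opposite directions.

**3. If translation comes out positive, what settles the choice?**

The gain could be real protection, or slow growers benefiting from fewer doublings in the treated pool. Count colonies with and without drug for one or two strains carrying those guides and a non-targeting control. Offer a project on protection by ribosomal knockdown if the advantage holds.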